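A bee researcher would naturally assume that if trained bees extend their tongues equally often to each odour in a blend, they have learnt each equally well. Yet dilute the odours tenfold below the weakest training level, and a favourite can emerge. Strong stimuli probably push the response to its ceiling, where differences disappear.

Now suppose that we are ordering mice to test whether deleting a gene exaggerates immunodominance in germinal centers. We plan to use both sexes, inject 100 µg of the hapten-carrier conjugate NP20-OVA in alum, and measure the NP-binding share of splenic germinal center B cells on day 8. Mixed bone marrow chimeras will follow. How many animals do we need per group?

Before calculating, notice that we too are using one powerful stimulus, and a response driven to its limit cannot climb further. Our dense conjugate is the concentrated odour, and NP dominance is the extended tongue. Controls will have almost no OVA-specific competitors left to lose, so even large groups may suggest that the gene does nothing. Chimeras given that conjugate can miss it too.

With bees you weaken the final test, but here you must change the immunization. Pilot about 3 and 9 NP per OVA, which should favor OVA and NP respectively while letting both populations coexist. Stain for both, and divide dominant by subdominant in each mouse. Then use that ratio's variability to size four groups, two genotypes by two conjugates, to detect stronger dominance in each direction.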